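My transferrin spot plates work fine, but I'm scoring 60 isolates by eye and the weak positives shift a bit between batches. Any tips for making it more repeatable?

The biggest gain will probably come from scoring photographs against controls on the same plate. Include a strong positive, a negative (ideally a receptor-null mutant) and, most usefully, one or two of your weak positives in every batch, so you can see when the threshold has moved.

Weak positives usually drift because of small differences in iron restriction or inoculum, so I'd standardise these, in this order:

- Use one lot of medium and one water source for the whole set. Add fresh chelator to agar cooled to about 50 °C, and titrate each new medium lot. Work comfortably above the level where the receptor mutant stops growing on transferrin, provided your positive stays strong. Chelator that only just clears the background can allow receptor-independent growth at the spot, so without a mutant, see whether your weak positives survive a higher level.
- Give every isolate the same preculture, since stored iron can support a little growth. Adjust to a fixed OD and spread a fixed volume.
- Pour a measured volume, such as 25 ml per 90 mm plate, and keep plate age and drying time constant, because both depth and moisture affect diffusion.
- Freeze one batch of transferrin in single-use aliquots so that concentration and iron saturation stay the same.
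- Read at a fixed time, since faint halos keep developing.

Photograph the plates with lids off on a dark background, with fixed lighting, manual exposure and a ruler in view. Code the images and score them as negative, weak or strong against example pictures. If you want numbers, measure halo diameter or background-subtracted intensity in ImageJ and express it relative to that plate's positive control.

Run each isolate on three separate days, shuffling which ones share a batch, and decide the rules beforehand. For example, require growth above the buffer spot in at least two runs, and repeat any batch whose weak control fails.

For the few that still wobble, spot four twofold dilutions of transferrin and record the lowest concentration that supports growth. That endpoint is easier to call than faintness, and anything still inconsistent can fairly be reported as borderline.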